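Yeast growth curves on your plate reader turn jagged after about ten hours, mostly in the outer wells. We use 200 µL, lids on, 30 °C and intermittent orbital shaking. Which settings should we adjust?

Evaporation and lid condensation are the likeliest causes, given that the outer wells suffer most. If the reader allows it, set the top heater 1 to 2 °C above the bottom to keep the lid clear. Fill the perimeter wells with 200 to 300 µL of water and use only the inner 60 for cultures and blanks. Prewarm the plate and lid, and stay at 30 °C.

The next suspect is settling or clumping, which worsens as cultures become dense. Switch to continuous shaking, double orbital if available, or shake for at least 60 seconds before each read. Dropping to 150 µL improves mixing and reduces splashing. Read every 10 to 15 minutes after a brief pause, and average several positions per well if possible.

To tell these apart, inspect the plate as soon as a run ends. Droplets on the lid or jagged medium-only blanks indicate condensation, low edge volumes indicate evaporation, and patchy cell deposits with smooth blanks indicate poor mixing.

If fogging persists, coat the lid with 0.05% Triton X-100 in 20% ethanol, drain it and let it dry in the hood. If you need all 96 wells, try an optically clear, gas-permeable seal and randomize strain positions. Your existing curves may still give usable growth rates from the smooth first ten hours.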